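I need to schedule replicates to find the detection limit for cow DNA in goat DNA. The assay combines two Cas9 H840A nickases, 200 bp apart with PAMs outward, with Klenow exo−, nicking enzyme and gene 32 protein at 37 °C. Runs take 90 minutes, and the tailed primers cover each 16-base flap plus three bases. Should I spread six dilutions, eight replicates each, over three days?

Those dilutions presume that copies get copied, although each first copy runs toward a protein-bound site. An obstruction there can leave it without a usable landing place for the return primer, so growth stays linear.

Cas9 apparently obstructs Klenow in just that way. My return primers would have three bases to pair with, amid duplex-weakening gene 32 protein. Three days of replicates would document a dreadful detection limit that really reflects primer design.

The schedule must begin with new primers. I'll keep the flap segments, whose Tm is forgiving, and extend each 3′ overhang to about 15–25 bases, until its own predicted Tm passes the empirical 50 °C mark. Next comes one pilot on cow DNA, with and without Cas9. Once that shows Cas9-dependent product, I'll book the three days, with dilutions bracketing tens to hundreds of copies.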